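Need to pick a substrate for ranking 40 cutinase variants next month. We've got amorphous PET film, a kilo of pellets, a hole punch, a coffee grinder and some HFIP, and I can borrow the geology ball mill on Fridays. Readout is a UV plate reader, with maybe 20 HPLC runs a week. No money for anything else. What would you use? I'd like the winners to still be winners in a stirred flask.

I'd use discs punched from the amorphous film, since they're uniform and need no milling. Put one 6 mm disc in 1 mL of 100 mM phosphate, pH 8, with about 100 nM enzyme, in triplicate. Shake sealed tubes at your intended flask temperature, including parent and no-enzyme controls.

Read diluted supernatant at 260 nm in UV-transparent plates after 2, 6 and 24 hours. Favour sustained product release, because fast starters can die early.

Then run the top five and the parent in duplicate stirred flasks at realistic solids loading with pH control, spending your HPLC runs there.

If discs give too little signal, ball mill nitrogen-chilled film and sieve it. Recool between bursts, since warm grinding can make amorphous PET more rigid and harder to digest even without crystallising it. Skip the pellets, which are usually too crystalline, and HFIP casting, which changes the surface and can reshuffle rankings.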